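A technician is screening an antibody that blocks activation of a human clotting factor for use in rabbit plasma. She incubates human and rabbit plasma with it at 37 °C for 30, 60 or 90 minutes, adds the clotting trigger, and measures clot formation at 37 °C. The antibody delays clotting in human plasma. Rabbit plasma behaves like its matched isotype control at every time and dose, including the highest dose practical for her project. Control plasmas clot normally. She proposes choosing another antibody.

Question 1. When can an irreversible assay wrongly suggest that an antibody is species-specific?

Answer. This can happen when antibody and target first meet on ice. An ortholog that binds slowly may still be free when the trigger is added, so activation wins the race. Pre-incubating at assay temperature before triggering is the check for that problem.

Question 2. Does that concern apply to her rabbit result?

Answer. It does not. Her samples spent the entire pre-incubation at 37 °C, and extending it revealed no inhibition. There was no cold binding step to correct. The ordinary interpretation stands, and choosing another antibody is sensible.

Question 3. How should she analyze and record the result?

Answer. For each species, dose and time, she should divide the clotting time with antibody by that of the matched isotype control. Rabbit ratios that stay near one, within replicate variation, indicate no detectable effect, while raised human ratios confirm a working reagent. She should record "no inhibition detected in rabbit plasma after up to 90 minutes at 37 °C," adding the highest concentration tested.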